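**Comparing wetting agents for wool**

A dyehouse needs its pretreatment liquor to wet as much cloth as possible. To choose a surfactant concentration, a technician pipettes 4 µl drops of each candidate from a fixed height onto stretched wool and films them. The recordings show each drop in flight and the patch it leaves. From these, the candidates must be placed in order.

Order them by patch area A, measured at equal liquid volume and a common time after spreading settles. Dividing patch width by the filmed drop diameter can mislead, because pipetted surfactant drops may hold bubbles, especially at higher concentrations. Air enlarges the denominator, so the ratio can fall while coverage grows. For a dimensionless score, use √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3) comes from the liquid volume V. Evidence for such bubbles is limited, so inspect the frames, compare filmed diameters with Dₗ, and confirm the order using bubble-free drops.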